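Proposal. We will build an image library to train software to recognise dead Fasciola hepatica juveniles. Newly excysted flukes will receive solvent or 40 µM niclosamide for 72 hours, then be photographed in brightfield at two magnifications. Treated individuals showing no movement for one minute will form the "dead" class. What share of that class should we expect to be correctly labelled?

Review. The labels rest on a condition that is necessary for the outcome but insufficient. Such conditions admit failures along with successes. Bacterial spores, for example, can nearly all keep a plasmid's resistance marker while many, for reasons still unknown, lack its fluorescent label.

Here all dead flukes are still, but still flukes needn't be dead. The software would learn to call paralysis death and overstate killing thereafter.

Expect possibly fewer than half the labels to be right, although the evidence is thin. Juveniles can remain viable through days of complete immobility at this dose, around a thousand times the motility IC50. Neither that potency nor their stillness establishes death.

After photography, wash and stain each fluke with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in darkness. Label motionless green individuals "immobilised but viable", and reserve "dead" for those staining red without green.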